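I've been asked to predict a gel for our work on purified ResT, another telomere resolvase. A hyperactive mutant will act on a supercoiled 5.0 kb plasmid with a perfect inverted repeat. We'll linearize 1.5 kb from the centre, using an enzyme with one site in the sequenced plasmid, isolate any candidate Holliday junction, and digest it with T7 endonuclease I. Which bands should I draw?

Extra restriction fragments would be the obvious concern, but the sequence shows only one site.

I'm less comfortable about using a rule for junctions with distinguishable arms on one whose arms match around the branch. Such symmetry might let a cutter attack both pairs of strands, leaving pieces that average half the expected length. That mechanism is only a guess.

By the textbook I would draw 5.0, 7.0 and 3.0 kb. If all four strands go, we'll see 3.5 and 1.5 kb, and my sketch would persuade everyone that we had merely isolated ordinary resolution products.

Junctions from hyperactive TelA do give mainly single arms with this nuclease, even at 3 units for 10 minutes at 30 °C, and breaking the central symmetry doesn't reliably restore two-arm products. The evidence is qualitative and confined to that resolvase, so I can only suspect the same of ResT.

I'll draw 3.5 and 1.5 kb as the suspected main bands, with the other three dotted in. To settle it, I'll ask for purified junction with and without nuclease, plus digested unreacted linear plasmid. If ResT junctions behave like TelA's, the two arms should dominate the junction digest and be absent from both controls.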